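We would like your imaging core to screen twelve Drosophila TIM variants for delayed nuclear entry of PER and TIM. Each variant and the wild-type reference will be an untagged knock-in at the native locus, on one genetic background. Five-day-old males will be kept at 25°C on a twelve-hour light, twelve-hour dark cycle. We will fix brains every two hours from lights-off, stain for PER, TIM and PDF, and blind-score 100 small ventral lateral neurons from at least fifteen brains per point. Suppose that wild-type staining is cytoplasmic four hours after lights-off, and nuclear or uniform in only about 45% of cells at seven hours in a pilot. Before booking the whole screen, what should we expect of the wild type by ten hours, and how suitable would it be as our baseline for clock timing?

My first thought is that 45% at seven hours looks like a population caught in mid-transition. In small ventral lateral neurons, PER and TIM accumulate in the cytoplasm early in the night and become nuclear over its second half, with PER often visibly ahead. Cytoplasmic staining at four hours fits that schedule.

Could the same figure instead mean a defective reference that will plateau? A tag or ectopic expression could impair entry, but this is an untagged knock-in at the native locus. Age and temperature offer little explanation in five-day-old males at 25°C, and the shared background protects the comparison. Nothing in the pilot requires an abnormal clock.

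I wonder next about scoring. These cells have a thin cytoplasmic rim, so blur could pass for uniform staining, but PDF marks the cytoplasm and helps identify the cells, while blinding limits bias. Could TIM vanish before I see it enter? Light triggers its degradation, but ten hours is still two hours before dawn, so ordinary dark collection deals with that.

Might a real delay escape me? A slow variant could catch up by ten hours, yet the six- and eight-hour samples should reveal it, and a reference near halfway leaves room to see a lag. Shifts well under two hours may remain unresolved, particularly since the independent replicates are brains rather than cells. Later entry could also reflect slower protein accumulation, so I would read a hit as altered timing without assuming an import defect or a longer period.

I expect the wild type to be predominantly nuclear by ten hours, roughly 80% of cells or more as a judgement, with PER clearer than TIM. I am quite confident of the rise, though less so of the percentage. It is a suitable baseline, and I would book the screen as designed.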